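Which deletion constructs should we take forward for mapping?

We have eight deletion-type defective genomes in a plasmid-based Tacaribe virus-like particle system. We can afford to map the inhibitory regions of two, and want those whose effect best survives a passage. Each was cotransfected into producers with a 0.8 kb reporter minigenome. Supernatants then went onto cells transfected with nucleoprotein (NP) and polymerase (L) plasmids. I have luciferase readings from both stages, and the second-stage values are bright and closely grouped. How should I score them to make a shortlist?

Repeat the passage onto untransfected cells and rank on those readings, provided they give enough signal. Defective genomes probably inhibit by competing for scarce NP and L. Overexpressing both in targets can largely hide inhibition even when less minigenome was packaged, so your present ranking may mostly reflect noise.

1. Titrate the producer plasmids until the minigenome gives a strong signal and halving NP and L together clearly lowers it.
2. Move to a minigenome near natural segment length, around 2.6 kb. Your short one can respond to defective genomes of about 200 nucleotides while missing longer inhibitors. Encoding nanoluciferase alongside the glycoprotein and matrix protein provides both length and brightness.
3. At 72 hours, divide each supernatant between untransfected targets and targets given NP and L. Read them 72 hours later.
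4. Confirm that the control without a defective genome, read in untransfected targets, is well above background from producers lacking L and falls when diluted.
5. Within each target type, calculate R = signal with the candidate / signal without a defective genome. Shortlist the two with the lowest reproducible R in untransfected cells. R below one there but near one with helpers indicates masking and is no reason to drop a candidate.
6. Quantify minigenome and defective RNA in released particles. A low R can reflect reduced delivery, continued competition or both. Separating these takes a further comparison at matched minigenome input.

If you cannot get usable signal without helpers, scale their doses to well area, titrate them and repeat the dilution check before rejecting anything.

The evidence for masking is narrow, and whether low helper doses also cause it is unknown. Your paired targets will show how much it affects your shortlist.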